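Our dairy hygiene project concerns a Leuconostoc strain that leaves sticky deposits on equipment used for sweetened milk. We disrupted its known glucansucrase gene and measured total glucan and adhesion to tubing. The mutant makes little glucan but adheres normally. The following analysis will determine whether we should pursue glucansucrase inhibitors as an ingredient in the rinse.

Our decision will cover the whole enzyme family, because a minor glucan producer could control adhesion. Acinetobacter baumannii offers a precedent, with one PPK1 supporting bulk polyphosphate and the other supporting biofilm. Other labs' findings vary, so we must check whether anything similar happens here.

**Inventory.** We will identify all glucan-making enzymes by protein similarity and confirm which one we disrupted.

**Mutants.** Each paralog's mutant will be scored for both glucan and adhesion, even if its glucan is normal. Strains will share passage history and any phase variant. If all single mutants adhere, we will combine mutations.

**Inhibition.** Every strain will receive vehicle or a compound verified against each purified isoform, at a dose that leaves growth intact.

**Model.** We will run a two-way ANOVA of adhesion on genotype, treatment and their interaction, followed by Tukey tests.

**Decision.** A copy is implicated if its mutant resembles the treated parent, responds no further, remains above the detection floor, and recovers on complementation. We will abandon the family only after testing every copy.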